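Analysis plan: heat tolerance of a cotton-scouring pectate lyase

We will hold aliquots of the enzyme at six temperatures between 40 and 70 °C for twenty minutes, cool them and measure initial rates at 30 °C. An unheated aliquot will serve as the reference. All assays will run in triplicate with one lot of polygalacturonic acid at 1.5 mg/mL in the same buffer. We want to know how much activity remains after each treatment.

Lyase rate comparisons can mislead when separate pectin products are used to infer a methylation preference, because the products may also differ in molecular weight and the preference may depend on concentration. Here every cuvette receives the same lot at the same concentration. Neither size nor methylation varies, so neither can explain a difference between treatments, and a characterized pectin panel is unnecessary.

We will subtract the enzyme-free blank, divide each heated rate by the unheated rate, and plot the mean percentage remaining, with its standard deviation, against temperature.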